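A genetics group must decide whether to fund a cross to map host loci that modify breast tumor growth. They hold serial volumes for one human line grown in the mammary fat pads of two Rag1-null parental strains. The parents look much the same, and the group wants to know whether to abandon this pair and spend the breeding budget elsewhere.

On a given day, log volume = baseline + host + site + host-by-site interaction + error. Subtracting parental means at site s leaves D(s) = H + I(s), the shared host difference plus its site-dependent part. Thus D(fat pad) = 0 leaves D(flank) undetermined.

Limited evidence suggests that either site can conceal effects: one breast line can show strain differences only subcutaneously, and a stromal gene's effect only in fat pad.

Before abandoning the cross, randomize matched females of both strains between sites. Test D(flank) − D(fat pad), estimate each ratio exp(D) with its confidence interval, and map where the parents differ.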